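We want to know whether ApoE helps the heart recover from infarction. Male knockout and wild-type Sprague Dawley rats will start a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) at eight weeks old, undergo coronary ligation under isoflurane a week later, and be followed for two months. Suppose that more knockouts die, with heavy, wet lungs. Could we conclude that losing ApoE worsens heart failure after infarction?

Your groups share a background treatment, but one of them lacks a main route for disposing of it. When input outruns removal, an exposure that normal animals tolerate can become a serious injury, and its effects get credited to whatever the experiment was meant to test.

Here the input is dietary lipid, and the knockouts clear lipoproteins poorly. Any deaths from the food in its second week would fall just after surgery. You could blame failed cardiac recovery for animals that would have died with no ligation at all.

This formula can kill an entire group of ApoE knockouts within two weeks, although wild types live on it for months. Death is sudden and apparently due to pulmonary edema, probably from acute lipid overload, so wet lungs would not distinguish the two explanations. Other laboratories report mixed outcomes, and you need to establish what your own line tolerates.

Run the infarction study on chow, on which knockouts are already hypercholesterolemic. If you need more lipid, first give a milder diet, such as a cholate-free Western formula, to a few unoperated knockouts for at least four weeks. Check breathing and activity twice daily, and euthanize any that labor to breathe. Necropsy casualties promptly, and reject the diet if you find edema or fat emboli.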